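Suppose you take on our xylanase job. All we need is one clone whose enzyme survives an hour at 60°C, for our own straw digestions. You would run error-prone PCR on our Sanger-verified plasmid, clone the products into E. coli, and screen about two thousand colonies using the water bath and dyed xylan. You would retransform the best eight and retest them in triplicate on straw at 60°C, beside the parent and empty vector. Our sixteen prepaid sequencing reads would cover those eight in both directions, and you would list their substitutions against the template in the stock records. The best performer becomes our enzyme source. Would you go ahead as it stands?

We need a hit in the screen to reflect a heritable change, that change to give useful activity at 60°C, and the activity to carry over to straw. A colony could look good because it grew more, sat in a cool part of the bath or carried a host mutation. Retransformation and triplicate retesting beside the parent should remove those accidents, and the empty vector accounts for background from the host and straw. A variant that only likes dyed xylan will fail on the real substrate.

The least secure step may be the substitution list, since it assumes the stock record matches the DNA we amplify. Suppose the tube actually held an older stabilized variant. All eight clones would inherit its changes, and we would wrongly credit them to our mutagenesis. But the plasmid is Sanger-verified, and a difference shared by all eight would be conspicuous. More decisively, we choose the winner by digestion, so even a mistaken list would leave us with the same working enzyme. The same goes for a gap between the reads if the gene is long.

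Could the winner simply express better? It could, which would matter if we were claiming a mechanism of stabilization. Here we want a preparation that still works after an hour at 60°C. Extra expression can hardly rescue an enzyme that dies within minutes in the bath, and among the survivors, more enzyme is a benefit.

Finally, two thousand colonies may contain nothing good enough. That depends on how far the parent falls short, which we have not been told, but it is a reasonable first library, and the planned comparison would make a failure plain.

The remaining risk is mainly the ordinary one of a screen coming up empty, with little chance of adopting a useless clone. Yes, we would go ahead as it stands.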